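Pulsed-field gels let microbiologists count large plasmids. Linear ones enter the gel, while circles wait in the well until a nuclease cuts them open. If an opened circle matches a linear plasmid in size, you see one band and miss a plasmid. Specific probes reveal both.

Mass can deceive you too. Beer brewed from infected barley contains a marker weighing exactly as much as a well-known plant compound. It is actually an isomer, distinguishable by its fragments. In each case, one property is too little to establish identity.

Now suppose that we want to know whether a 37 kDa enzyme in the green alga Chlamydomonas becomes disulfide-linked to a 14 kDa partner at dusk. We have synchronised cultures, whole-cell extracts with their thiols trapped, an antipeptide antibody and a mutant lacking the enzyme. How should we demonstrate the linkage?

You might look for a band of the summed size. But then you are naming something by position again, and whatever shares that position will inherit the name. Our sum is 51 kDa. Our hidden plasmid, or our isomer, is the plentiful Rubisco large subunit, RbcL, and we could announce a complex that never formed.

Wouldn't disappearance with reductant settle it? No, because in Arabidopsis leaf extracts, nonspecific signal at RbcL can itself be stronger without reductant. Nobody knows why, and the evidence is narrow. For algae it is a suspicion, but it should be your first.

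So split both wild-type and mutant extracts into reduced and unreduced portions, and blot all four together. Overlay a total-protein stain to locate RbcL. Pursue the partner only if the extra band requires the enzyme and is missing from the unreduced mutant lane.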